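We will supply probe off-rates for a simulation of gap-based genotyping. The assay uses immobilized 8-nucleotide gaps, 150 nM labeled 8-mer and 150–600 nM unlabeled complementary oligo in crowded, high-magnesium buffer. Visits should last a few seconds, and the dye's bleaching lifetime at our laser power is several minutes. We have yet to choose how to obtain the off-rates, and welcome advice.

Review: Photobleaching is the usual worry, but a dye that lasts minutes will scarcely truncate visits lasting seconds. My concern is that the lifetime is wanted in the presence of a rival. Departure is often treated as a property of the bound pair alone, although a rival may accelerate it, possibly by entering a partly opened complex. An off-rate taken from probe alone would then be too low, and the simulation would overpredict dwell.

An unlabeled complementary strand at 100–600 nM can markedly shorten dwell in such gaps without a designed toehold. Because laboratories have had mixed results, the authors should measure it themselves.

They should titrate matched and single-mismatch competitors separately, including zero, recording dwell distributions, event frequency and localizations. They can then try 1/τ = 1/τ₀ + kC, where τ is mean dwell and C is competitor concentration. Each competitor's k should be fitted from these data, since the slow toehold-free rates of long duplexes are no guide here.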